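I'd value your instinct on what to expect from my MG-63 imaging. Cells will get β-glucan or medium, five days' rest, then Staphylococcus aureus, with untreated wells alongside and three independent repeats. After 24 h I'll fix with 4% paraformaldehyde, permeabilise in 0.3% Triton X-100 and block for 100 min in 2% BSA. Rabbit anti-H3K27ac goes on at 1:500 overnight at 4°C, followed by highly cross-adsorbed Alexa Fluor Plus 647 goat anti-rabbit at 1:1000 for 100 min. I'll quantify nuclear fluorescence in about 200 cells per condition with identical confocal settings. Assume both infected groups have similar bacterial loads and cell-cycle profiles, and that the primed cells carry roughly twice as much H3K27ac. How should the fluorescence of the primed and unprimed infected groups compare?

The first thing I notice is rabbit IgG on cells containing S. aureus, because protein A binds its Fc region and the cocci may light up. They sit outside the nucleus, though, so confocal sections and nuclear masks should exclude nearly all of that signal, and your two groups carry similar loads.

Could either antibody also stick to the fixed cells themselves? To create a false difference, it would have to stick much more to primed nuclei, and I see no reason for that with identical processing. To hide a doubling, it would have to swamp an abundant histone mark, which is unlikely with a BSA block, those dilutions and a highly cross-adsorbed secondary. A little shared background just trims the ratio. If it were, say, a tenth of the unprimed signal, you would measure 2.1 against 1.1, or about 1.9-fold.

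So I'd expect the primed infected nuclei to be clearly brighter in each repeat, at close to twice the unprimed intensity, with the settings chosen to keep them below saturation.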